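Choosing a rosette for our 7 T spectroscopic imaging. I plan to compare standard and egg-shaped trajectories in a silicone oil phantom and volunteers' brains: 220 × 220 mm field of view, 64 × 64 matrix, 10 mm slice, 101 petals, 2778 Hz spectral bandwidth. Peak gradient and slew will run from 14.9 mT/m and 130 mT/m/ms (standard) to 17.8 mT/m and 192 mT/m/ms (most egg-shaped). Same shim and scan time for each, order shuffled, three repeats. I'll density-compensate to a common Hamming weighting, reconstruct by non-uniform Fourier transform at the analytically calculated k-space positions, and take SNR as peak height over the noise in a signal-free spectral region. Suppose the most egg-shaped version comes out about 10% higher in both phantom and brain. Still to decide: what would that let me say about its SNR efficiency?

If your 10% later proved wrong despite agreeing across repeats, phantom and brain, I would look for something tied to the waveform itself. Shuffling and a common shim handle drift and linewidth, but nothing in the plan checks where you actually sampled k-space.

The gradient chain delays and filters waveforms in a frequency-dependent way. A standard petal needs essentially one frequency per axis, whereas an egg-shaped petal adds higher harmonics, which are generally reproduced less faithfully. Your trajectories will therefore have different errors. Density compensation at calculated positions gives them the same Hamming weighting only on paper. If the egg-shaped samples lie closer to the centre than assumed, the effective voxel grows and peak height rises, while spectral noise stays as calculated. That would recur in oil and brain, and the images could look quite acceptable.

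It would not take much. Signal scales with voxel area, so a 5% relative contraction in both directions supplies the whole 10%, and 2% supplies about 4%. Errors of a percent to a few percent are plausible with kilohertz waveforms at 192 mT/m/ms, and delays also displace the heavily weighted central samples. A real gain is plausible too, because the standard rosette spends too long at the periphery for a Hamming target. But the possible bias is a substantial part of your effect, and its size and sign depend on your scanner.

For now, you could claim 10% higher apparent SNR with this reconstruction, but not 10% higher efficiency at equal resolution. I expect some gain to survive, possibly a smaller one. Measure each trajectory with a field camera or thin-slice method, or predict it from a measured gradient impulse response. Then recompute the density weights, reconstruct the same raw data, and confirm matching point-spread functions and phantom dimensions. Choose your rosette on the gain that remains.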